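The logrank test is meant to tell whether two groups differ in survival. In nematodes at 25°C, however, diet mainly changes deaths in early adulthood. The test adds up evidence across all ages, so later deaths water down or offset that difference, and a real benefit can be missed.

Fluorescent ATP analogs are meant to reveal an enzyme's working steps. A change in enzyme shape can brighten the signal while product release dims it. When both proceed at one rate they may cancel, which probably explains why a real step sometimes goes unseen. Both readouts misdescribe a process by merging parts that behave differently.

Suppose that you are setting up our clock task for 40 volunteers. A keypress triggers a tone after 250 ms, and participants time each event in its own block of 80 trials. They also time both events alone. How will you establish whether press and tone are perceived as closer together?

A block mean also merges unlike parts. Trials on which someone reports the wrong event carry a large, confined change, like the early deaths, and correct trials dilute it. Here the remainder resembles the effect we seek: 4% false reports pull each mean inward by about 10 ms. Baseline-corrected means therefore cannot establish perceptual binding. Deaths can be sorted by age, but mistaken trials carry no label, so we need a model.

1. Express all reports relative to the press, keeping those near the other event.
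2. Fix each person's two sensory distributions from their baseline means and variances. This is the null model.
3. Fit a mixture with one wrong-event probability shared by both judgments.
4. Fit causal-inference models, which draw estimates together when the events seem connected.
5. Compare AIC within each person, treating gaps below about 2.5 as ties.
6. Following a prespecified rule, report results with and without those favouring false reports.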